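It is easy to dismiss a good Cas9 guide when plasmid recovered from whole zebrafish embryos shows little editing. Copies stranded in the cytoplasm probably escape cutting and dilute the edited nuclear ones, so isolating nuclei gives a fairer test.

Likewise, mice choosing between two sides can seem to repeat errors. Engaged mice tend to switch after a mistake, but disengaged ones stick to one side and contribute enough errors to overturn the average.

Both totals blend groups that behave differently.

**Exercise**

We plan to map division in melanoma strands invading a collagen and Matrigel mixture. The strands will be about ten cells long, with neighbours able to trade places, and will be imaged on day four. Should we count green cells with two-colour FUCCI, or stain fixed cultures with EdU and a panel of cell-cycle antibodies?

**Solution**

FUCCI green is another blend. G2 corresponds to the nuclear plasmid or the engaged trials, and S to the remainder that could mask it, making tip divisions look unremarkable.

Choose staining. In some invading strands, cells replicate rearward and travel forward in G2, so leaders can divide most while incorporating least EdU. Published results conflict, so treat this as a possibility to test in melanoma. At each rank, divide the G2 fraction (cytoplasmic cyclin B1, no phospho-histone H3) by the EdU fraction. Drift should raise this ratio near the tip. Locate mitoses with phospho-histone H3, and confirm division rates live.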